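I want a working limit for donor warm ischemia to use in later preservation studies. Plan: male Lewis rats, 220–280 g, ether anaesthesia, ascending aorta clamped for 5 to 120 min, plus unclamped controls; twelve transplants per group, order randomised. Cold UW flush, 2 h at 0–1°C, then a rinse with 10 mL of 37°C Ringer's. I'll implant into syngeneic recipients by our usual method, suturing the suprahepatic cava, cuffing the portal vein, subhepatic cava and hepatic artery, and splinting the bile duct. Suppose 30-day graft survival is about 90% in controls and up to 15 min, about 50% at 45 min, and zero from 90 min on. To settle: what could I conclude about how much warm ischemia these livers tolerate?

If this limit later proved wrong despite good controls, I would look first at the clamp period, which the controls never experience. A rat without circulation cools, so its liver could suffer less injury than it would at 37°C. But abdominal cooling is fairly slow, roughly a degree or two over 15 minutes if the animal is covered. That could flatter the longer intervals somewhat without changing the overall pattern. I would record liver temperature so that later studies match it.

Could I be counting leaking anastomoses or cuff failures as ischemic deaths? Those would have to cluster heavily in the longer groups. With randomised order, the same operation and about 90% control survival, technical losses should be roughly one per group, far too few to explain a fall to half and then zero. Syngeneic grafts also remove rejection as an explanation.

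I would conclude that, with this flush, two hours of cold storage and arterialised implantation, livers tolerate about 15 minutes without a detectable survival penalty, 45 minutes is marginal, and 90 minutes or more is not survivable. I would use 15 minutes as the conservative working limit and about 45 minutes as the challenge for testing better preservation, rechecking both if cold storage is lengthened.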